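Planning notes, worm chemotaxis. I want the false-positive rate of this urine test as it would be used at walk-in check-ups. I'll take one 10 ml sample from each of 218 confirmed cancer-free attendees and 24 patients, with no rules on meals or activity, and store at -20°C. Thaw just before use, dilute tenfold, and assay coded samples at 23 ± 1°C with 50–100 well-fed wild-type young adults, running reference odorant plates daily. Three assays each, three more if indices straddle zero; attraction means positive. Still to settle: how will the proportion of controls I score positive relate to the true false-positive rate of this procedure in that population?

The worms move towards or away from volatile compounds in the diluted urine, and the sign of the chemotaxis index sets the call. A false positive is any cancer-free person's sample that attracts them, whatever the cause.

Meals, exercise and hydration can change urine odour and might tip some samples into attraction. That would distort the estimate if my donors differed in these respects from the people who will be tested. But walk-in attendees arrive without restrictions too, so any such positives belong in the rate I want. Freezing, dilution and the repeat rule are likewise part of the procedure being measured, and coding keeps diagnosis out of the scoring.

The proportion of the 218 controls scored positive will therefore estimate the true false-positive rate directly, subject to sampling error. Count one final call per person and give a 95% binomial interval. For example, 22 positives would be about 10%, with an interval of roughly 7–15%. The 24 patients inform sensitivity and do not enter this calculation.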